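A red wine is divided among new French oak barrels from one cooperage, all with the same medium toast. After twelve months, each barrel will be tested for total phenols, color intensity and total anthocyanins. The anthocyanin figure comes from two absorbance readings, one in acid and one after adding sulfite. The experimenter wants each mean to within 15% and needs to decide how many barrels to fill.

The count follows from how each number is produced.

Acid reveals total pigment color, T, while sulfite leaves resistant color, R. Anthocyanins are proportional to A = T − kR, where k is a scaling factor. Across barrels,

Var(A) = Var(T) + k²Var(R) − 2k Cov(T, R).

The coefficient of variation (CV) is the square root of this variance divided by mean A. Once about half the pigment has polymerized, A is a small remainder, so modest changes in either reading become large relative changes. If T is 100 and kR is 80, a 6% rise in T alone raises A by 30%.

After a year, this estimate can have a CV of 30–50% within one cooperage, against about 3% for phenols and color intensity. One assumed CV therefore cannot serve all three.

Next, averaging m assay replicates gives

observed CV² = barrel CV² + assay CV²/m.

With an observed CV of 40% and assay noise near 16% in triplicate, the barrel CV is still 39%. More replicates barely help.

Averaging n barrels gives a relative standard error of CV/√n, so the 95% half-width is d = t × CV/√n. Rearranging gives

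n = (t × CV/d)².

Because t has n − 1 degrees of freedom, try successive counts until the target is met. At a CV of 40%, ±15% takes about 30 barrels, although three or four cover phenols and color.

Since n depends on CV squared, a lower CV offers the largest saving. Liquid chromatography (HPLC) and pH-differential assays can give 3–10% in other wines, and 10% requires only five barrels. That evidence is thin and the gap is unexplained, so run the assays side by side on individual barrels of similar year-old wine before buying more oak or dropping anthocyanins. Then size for the most variable essential measure, using your own CVs.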